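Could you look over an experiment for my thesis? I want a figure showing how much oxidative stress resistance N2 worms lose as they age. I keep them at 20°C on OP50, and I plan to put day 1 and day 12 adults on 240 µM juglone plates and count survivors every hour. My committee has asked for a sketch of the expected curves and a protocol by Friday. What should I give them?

Add days 3, 5 and 8, and measure the loss from whichever age survives best. Resistance can rise before it falls. On acute juglone it can peak near day 3, with day 1 adults dying even sooner than day 12 adults. Your two ages could therefore suggest that aging protects worms while missing the entire decline.

For the sketch, tentatively draw day 3 surviving longest, day 12 lower and day 1 lowest. Leave the time axis schematic. This ranking rests on one laboratory's wild-type worms on FUdR, and labs disagree about the direction of early changes.

Give the committee this protocol.

1. Pilot your dose and staging to establish your own ranking. Record hours since the final molt, since resistance can improve by day 2.
2. Stagger cohorts so that all five ages meet one fresh batch of plates together.
3. Use 25 µM FUdR from adulthood, because internal hatching selectively kills reproductive adults.
4. Score hourly, with at least three biological replicates of twenty worms per age. Report each later age relative to the observed peak.
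5. Test the same ages on 2–4 mM paraquat, scored daily, and on plates at 37°C. Paraquat may also peak on day 3, without the unusual day 1 weakness. With heat, expect early adults to outlast old ones.
6. Repeat the early juglone and heat comparisons without FUdR, including day 2. The drug can hide an early drop in heat resistance.

If old worms beat day 1 worms only on juglone, call that result assay-specific, and rerun it before explaining it. Young adults feed faster and might take in more juglone, but that is untested. Early gains can also reflect real defenses: in severe peroxide, resistance can climb until about day 10, and the rise persists when feeding is impaired.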